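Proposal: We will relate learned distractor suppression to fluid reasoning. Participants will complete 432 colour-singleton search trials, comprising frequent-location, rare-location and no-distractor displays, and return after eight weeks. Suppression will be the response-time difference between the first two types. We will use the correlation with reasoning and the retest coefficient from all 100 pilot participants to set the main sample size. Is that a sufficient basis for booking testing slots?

Review: The booking rests on a derived score whose other inputs go unexamined. Such inputs can manufacture an association or bury one. Indices of antibody coating on gut bacteria, for instance, can shift with unequal sequencing depth between the compared fractions, for reasons still uncertain, so that imbalance has to be recorded and modelled.

Your unexamined input is capture, and its direction is known: people who are more distracted obtain higher suppression scores. If reasoning relates to capture, you could size an entire study to detect distractibility and then report it as learning.

Base the calculation on the capture-adjusted correlation and its interval. The no-distractor trials make this possible, since capture is rare-location minus no-distractor time. Allocate separate rare-location trials to each score.

The retest coefficient also needs checking, because a small minority can sustain it. Plot session against session, flag squared robust distances above 13.8 using the minimum covariance determinant, and re-estimate reliability and correlations without those people. Observable correlations are capped at the square root of the product of the two reliabilities, so if suppression's falls near zero, postpone the bookings until you have a more stable measure.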